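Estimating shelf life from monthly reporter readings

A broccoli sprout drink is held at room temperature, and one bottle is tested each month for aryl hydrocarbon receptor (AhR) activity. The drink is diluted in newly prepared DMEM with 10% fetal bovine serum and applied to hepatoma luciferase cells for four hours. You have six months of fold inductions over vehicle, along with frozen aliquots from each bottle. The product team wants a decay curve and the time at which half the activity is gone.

**Likely problem:** The curve may be tracking the controls. Even when kept dark, DMEM can raise AhR reporter output a few hundredfold over phosphate-buffered saline (PBS). Bovine serum cancels some or almost all of this, depending on the run. If the vehicle signal doubles while the sample signal barely moves, an unchanged drink appears to lose half its activity.

**Remedy:** Reassay the aliquots together before fitting anything.

1. Make a non-toxic dilution series of each, from 10% downward, in warm calcium- and magnesium-free PBS with matched solvents.
2. Remove the medium, rinse, and add 100 µL per well in triplicate, including vehicle and a known agonist.
3. Incubate for four hours at 37°C, confirm attachment, and lyse.
4. Normalize to Renilla or check viability, then divide by the PBS vehicle mean. Compare ages at doses below saturation.
5. Repeat key ages in pure adult human serum, where samples can rank differently.

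**Check:** Across several days, the vehicle signal should stay low and barely fall with 10 µM CH-223191, an AhR antagonist.

**Limit:** The assay's ability to resolve similar samples is unproven, so give an approximate shelf life and state the fluid.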